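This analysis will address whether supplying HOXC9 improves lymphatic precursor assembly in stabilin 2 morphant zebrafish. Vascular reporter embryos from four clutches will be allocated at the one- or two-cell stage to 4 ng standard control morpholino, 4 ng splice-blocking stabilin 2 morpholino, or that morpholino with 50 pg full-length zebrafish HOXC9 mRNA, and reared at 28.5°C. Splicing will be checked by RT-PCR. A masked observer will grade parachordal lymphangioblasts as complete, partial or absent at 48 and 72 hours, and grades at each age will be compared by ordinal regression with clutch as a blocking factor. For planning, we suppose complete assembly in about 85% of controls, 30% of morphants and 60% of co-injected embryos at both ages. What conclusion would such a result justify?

Let's ask what the added mRNA could do besides make HOXC9. It might soak up morpholino in the needle and weaken the knockdown. But 4 ng of morpholino is roughly 500 fmol, while 50 pg of mRNA is roughly 0.1 fmol and has no intended binding site. With the morpholino dose held constant, we can dismiss that, and RT-PCR checks that mis-splicing persists.

Next, injection or morpholino exposure could slow development, making a timing difference look like rescue. We would then expect morphants to catch up appreciably by 72 hours. The same gaps at both ages argue against that, and any toxicity from the extra RNA would more likely worsen assembly than improve it.

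We can therefore conclude that HOXC9 mRNA partially rescues parachordal lymphangioblast assembly in stabilin 2 morphants through 72 hours. Complete assembly rises by 30 percentage points, recovering about 55% of the 55-point deficit. This does not place HOXC9 downstream of stabilin 2, because a transcription factor could also help by raising residual stabilin 2 expression or by activating a parallel route.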